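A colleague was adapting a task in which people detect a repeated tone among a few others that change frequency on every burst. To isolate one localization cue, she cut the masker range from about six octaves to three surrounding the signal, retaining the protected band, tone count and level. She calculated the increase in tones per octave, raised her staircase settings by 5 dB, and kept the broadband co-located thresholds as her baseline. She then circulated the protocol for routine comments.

Budget for a rise of about 20 dB, and collect co-located thresholds with the narrowed masker itself. The calculation 10 log10(old width / new width), using octaves outside the protected band, describes nearby energy correctly. It misses how much harder the signal becomes to pick out. Masking can approach that from on-frequency tones, so these staircases may begin below threshold or hit their ceilings.

To set them properly, measure detection with masker tones within a third of an octave of the signal, keeping their number, level and timing. Use that as the initial estimate. Refer all thresholds to quiet, and expect listeners to become more similar as the strongest performers lose their advantage.

Calculate co-located minus separated threshold within each range. Reusing a broadband baseline near quiet could conceal a large spatial benefit or make it look negative. Extra masking does not ensure a benefit, however, particularly with a high-frequency band.

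The suggested allowance is not firmly established. Interleave both ranges in the same people to check it, and include a condition with matched tones per octave.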